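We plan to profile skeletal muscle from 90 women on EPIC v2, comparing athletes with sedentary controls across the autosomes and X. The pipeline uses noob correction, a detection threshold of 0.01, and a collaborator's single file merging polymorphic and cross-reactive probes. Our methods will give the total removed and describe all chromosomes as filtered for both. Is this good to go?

You have two sources pooled under one total. Once records are merged, entries from either can conceal a hole in the other, so even seeing removals in every category wouldn't show that both sources reached it.

In your file, cross-reactive entries could account for every X removal. You would then describe the X as screened for variants while retaining probes whose signal follows genotype, and might credit training with an inherited difference.

I can't tell whether your file has this gap, but there is a precedent on the 450K. The Chen 2013 cross-reactive list includes X and Y, whereas its polymorphic list includes neither. Polymorphic lists differ widely on these chromosomes, probably partly through database version, and X losses can't be inferred from a grand total.

Ask for the component lists, intersect each separately with your v2 manifest, and count by chromosome. If the polymorphic component lacks X entries, replace it with a recent v2 annotation that has them. The 450K benchmark is roughly 150–180 X probes at allele frequencies above 1%, though yours will differ. Run once you can state each list's version and actual X removals.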